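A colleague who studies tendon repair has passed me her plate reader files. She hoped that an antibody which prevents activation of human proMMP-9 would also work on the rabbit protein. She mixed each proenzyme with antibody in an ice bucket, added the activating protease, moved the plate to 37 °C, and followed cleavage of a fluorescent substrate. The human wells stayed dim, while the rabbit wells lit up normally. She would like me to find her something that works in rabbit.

The natural move is to order another clone, or repeat the same protocol with more antibody. Neither tells me whether this one just binds rabbit protein slowly in the cold. Even a conserved epitope can be slow to engage, perhaps because a nearby loop has to move. Cleavage is irreversible, so warming the plate after adding protease gives the antibody its chance too late.

I'll give it that chance first, with a trial 30 minutes at 37 °C before protease, alongside the ice version, for both species. From each mixture I'll take a sample for native gel shift, then activate the rest. I also need warmed wells without protease, with and without antibody, in case the proenzyme activates by itself. If it deteriorates when warm, this approach is unsuitable.

A real rescue should show more complex and less activity together. For a partial block, I'll extend the time until binding plateaus and then raise the dose. Evidence for this effect is narrow, but checking costs an afternoon. Whatever I tell her will include the pre-incubation conditions.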